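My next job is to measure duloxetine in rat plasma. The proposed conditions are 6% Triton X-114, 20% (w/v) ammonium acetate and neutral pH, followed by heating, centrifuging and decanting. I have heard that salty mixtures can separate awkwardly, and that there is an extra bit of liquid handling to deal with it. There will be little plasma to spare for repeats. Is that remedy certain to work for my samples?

No, drawing off the bottom layer with a microsyringe is a sensible starting point whose value I have to establish in my own tubes. In human EDTA plasma near neutral pH, 20–30% ammonium acetate can leave the surfactant with aqueous liquid on both sides. Decanting clears the upper side, while the liquid underneath stays and dilutes the extract. I should be ready for the same arrangement in rat plasma.

I will use spiked blank plasma to spare the real samples. After the spin, I will count layers and locate the thick surfactant band. If it is in the middle, I will decant two sets of tubes and syringe the lower liquid from one set. Then I will compare their retained volumes, recoveries and matrix effects with those at 10% salt.

I may not need the syringe at all. In human plasma, 10% gives two layers, doubling it improves average antidepressant recovery by only a tenth or so, and going to pH 10 instead improves it by about a third. I will include an alkaline 10% tube and choose that condition if the extract lies underneath and the signal is sufficient.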